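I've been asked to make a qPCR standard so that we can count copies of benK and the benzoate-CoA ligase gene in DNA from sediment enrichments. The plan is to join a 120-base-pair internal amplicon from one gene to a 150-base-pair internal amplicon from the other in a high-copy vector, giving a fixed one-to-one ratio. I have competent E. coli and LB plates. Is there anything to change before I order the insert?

Those two names on one map make me pause. When working BenK and a CoA ligase share a plasmid, E. coli on rich medium gives no correct clones, even without added benzoate, and the sensible default is to build in enzymes that consume benzoyl-CoA.

But my inserts are only 120 and 150 base pairs from inside the genes. Neither encodes a functional transporter or enzyme, so this plasmid will neither import benzoate nor activate it. There is no thioester for a consumer to deal with, and routine cloning is appropriate.

I'll have the two amplicons synthesised as one piece, insert it, and select on LB with antibiotic. After colony PCR, I'll sequence a couple of positives, paying attention to all four primer sites. Then I'll linearise the plasmid outside the targets, quantify it fluorometrically, and convert mass to copies using its full length. A tenfold dilution series with no-template controls will give me the efficiency and linear range of each assay.

The order can go in today, unchanged.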